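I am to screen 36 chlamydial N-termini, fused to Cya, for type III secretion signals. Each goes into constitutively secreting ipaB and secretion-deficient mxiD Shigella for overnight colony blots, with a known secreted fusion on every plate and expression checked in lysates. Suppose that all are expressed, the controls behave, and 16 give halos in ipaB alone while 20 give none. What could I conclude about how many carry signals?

The obvious worry is that the halos come from leaky cells, but general leakage should show around the mxiD colonies too.

I am less comfortable about using one quick readout to say both yes and no. A test can be trustworthy when it fires and still miss real cases, and a working control only proves that it detects that control. Counting every silence as absence then pushes the total down.

My silences would be the 20 bare colonies. In this assay, expressed fusions with no halo often prove to be secreted in liquid culture, for reasons unknown. On a list rich in true substrates, that can be most of them. So I could conclude that at least 16 carry signals that Shigella recognises, and nothing yet about the rest.

All 20 would need a liquid test. I'll split exponential cultures of both strains into pellet and supernatant, concentrate the supernatant about 25-fold relative to the pellet, and blot for Cya. For each construct, cAMP receptor protein must stay in the pellet and IpaD must reach the ipaB supernatant.

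Concentration could make a mere trace of an abundant fusion look persuasive, so I'll correct for the culture volumes loaded and compare the secreted share with known secreted and non-secreted fusions. Failed controls or release from mxiD leave a candidate unresolved. No band, or a trace despite very high expression, means "no signal". I'll add to my 16 only those with a clear share outside ipaB alone.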